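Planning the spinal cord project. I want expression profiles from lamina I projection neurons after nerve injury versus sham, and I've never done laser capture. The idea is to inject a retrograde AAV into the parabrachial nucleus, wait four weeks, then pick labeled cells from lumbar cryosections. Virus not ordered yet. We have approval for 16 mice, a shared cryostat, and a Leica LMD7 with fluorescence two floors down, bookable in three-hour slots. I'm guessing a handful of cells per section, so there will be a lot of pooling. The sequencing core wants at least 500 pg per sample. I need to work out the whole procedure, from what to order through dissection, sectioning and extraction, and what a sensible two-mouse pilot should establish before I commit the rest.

I'd order AAV2-retro expressing histone-tagged H2B-GFP from hSyn, at around 10^13 vg/ml. Ordinary GFP readily leaks from unfixed sections, whereas H2B stays on chromatin. A nuclear label is enough here, since the tracing identifies your cells. If you also need dendrites, pilot ChR2-YFP, which stays in the membrane through dehydration but is untested for this in cord and adds a functional channel. Also order PEN membrane slides and a PicoPure kit.

- Inject 200 to 300 nl into the lateral parabrachial nucleus opposite the injury side, since most projections cross.
- At four weeks, dissect L3 to L5 quickly, mark the side, and freeze unfixed in OCT on dry ice. Keep the brain to verify targeting.
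- Cut 12 to 14 µm transverse sections and store at -80°C.
- Take one slide at a time through ice-cold 75%, 95% and 100% ethanol, 30 seconds each, and air-dry.
- Cut whole somata within 30 minutes, lyse immediately, and extract with DNase. Pool within each mouse, aiming for 200 to 300 cells to reach 500 pg.

Practise on spare tissue first. The pilot should establish labeled cells per section, visibility on the LMD7 after dehydration, cells per slot, yield, and integrity (ideally RIN 7 or above in section scrapes). Sequence both samples and check Tacr1 enrichment over neighbouring tissue. That leaves seven mice per group.

Expect only a few picograms per cell, so ask whether the core accepts direct lysis with low-input amplification. If viral labeling is sparse, try fluorescent cholera toxin B, injected about a week before collection.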